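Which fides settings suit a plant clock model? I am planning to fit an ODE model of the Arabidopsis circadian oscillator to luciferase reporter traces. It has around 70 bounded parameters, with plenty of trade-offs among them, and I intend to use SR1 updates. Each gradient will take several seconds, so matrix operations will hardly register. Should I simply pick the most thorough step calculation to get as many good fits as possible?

Pick the two-dimensional subproblem solver. For loosely constrained biochemical ODE models of this size, fides with SR1 usually produces fewer good fits per gradient evaluation when it solves the subproblem exactly. That remains true when the matrix work is charged nothing, so your slow gradients are no argument for it.

The two-dimensional option minimizes the quadratic model inside the trust radius, using only combinations of the scaled gradient and the Newton direction. When the scaled Hessian is indefinite, as it can be with SR1, the eigenvector with the most negative eigenvalue replaces the Newton direction. Misleading curvature from SR1 might be what hurts the exact solver, but the cause is unsettled.

Not every lab finds the same ordering, so test it on your clock model. Draw about 100 starting vectors and feed them to both solvers, changing nothing else. Tally the runs that land within two negative log-likelihood units of the overall best, drawing more starts if few do. Look at each tally alone and divided by that solver's total gradient evaluations. Stay with two dimensions unless exact solving wins convincingly.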